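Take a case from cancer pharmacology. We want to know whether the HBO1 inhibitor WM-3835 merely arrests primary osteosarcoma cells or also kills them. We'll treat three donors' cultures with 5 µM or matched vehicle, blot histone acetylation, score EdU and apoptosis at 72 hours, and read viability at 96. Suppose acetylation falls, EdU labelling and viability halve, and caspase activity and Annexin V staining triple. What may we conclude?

Let's ask what arrest alone would produce. We would see less EdU incorporation, and a metabolic viability signal could halve simply because treated cells multiplied less. Neither result establishes killing. But arrest alone would not be expected to triple both caspase activity and Annexin V staining.

Could those signals mislead us? Harvesting can damage membranes and raise Annexin staining, but vehicle cells get the same handling, and that would not explain the caspase rise. Could a constant number of dying cells look larger in a smaller population? With roughly half as many cells, we would get at most about a doubling, and probably less at 72 hours. The baseline still matters for scale, since a rise from 2% to 6% means much less death than one from 10% to 30%.

So we may conclude that 5 µM WM-3835 both suppresses proliferation and induces apoptosis in these cultures. We should report absolute apoptotic fractions, including floating cells, without reading halved viability as half the cells killed. The acetylation drop is consistent with HBO1 inhibition, although attributing the death specifically to HBO1 would be a separate question requiring genetic evidence.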